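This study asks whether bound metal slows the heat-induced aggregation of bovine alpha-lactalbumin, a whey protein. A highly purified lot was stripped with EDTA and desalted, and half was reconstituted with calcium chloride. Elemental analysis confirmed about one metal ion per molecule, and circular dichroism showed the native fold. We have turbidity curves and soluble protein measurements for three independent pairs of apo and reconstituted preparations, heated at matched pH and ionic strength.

**Design rationale.** Reconstitution can confound an aggregation comparison when a redox-active metal, especially copper, oxidizes free cysteines during loading. Here the added metal is calcium, which does not catalyze that reaction, and the eight cysteines of native alpha-lactalbumin are all paired in disulfides. We will therefore compare the apo and reconstituted forms directly, without additional controls for oxidation during loading.

**Outcomes.** The primary outcome will be the fraction of protein remaining soluble after heating, calculated as supernatant concentration divided by starting concentration. The secondary outcome will be the time at which blank-corrected turbidity crosses a threshold applied equally to all samples. Curves that never cross it will be recorded as exceeding the observation period.

**Estimation.** Technical replicates will be averaged within each preparation. We will calculate the difference in soluble fraction within each pair, show all three differences, and report their mean with a confidence interval.

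**Interpretation.** Consistently lower aggregation in the reconstituted samples will be attributed to calcium binding, at the temperature, pH and protein concentration tested.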